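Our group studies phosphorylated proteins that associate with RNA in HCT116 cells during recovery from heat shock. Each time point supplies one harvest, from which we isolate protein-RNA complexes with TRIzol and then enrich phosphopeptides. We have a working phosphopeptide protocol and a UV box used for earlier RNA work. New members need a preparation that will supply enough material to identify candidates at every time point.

1. Treat cells with 0.1% formaldehyde in PBS for 10 minutes at room temperature, then 125 mM glycine for 5 minutes. This choice matters most, because UV captures far less protein and phosphopeptide enrichment discards most of what remains.
2. Extract about 50 million cells with 1 mL TRIzol and 200 µL chloroform. Keep the interphase through three separations to remove free protein.
3. Precipitate with methanol, then solubilize for 20 minutes at 95 °C in 100 µL of 100 mM triethylammonium bicarbonate, 1 mM MgCl₂ and 1% SDS.
4. Once cool, add 2 µg RNase A/T1 for two hours at 37 °C and another 2 µg overnight. Separate again and precipitate the organic phase, which now holds the released proteins.
5. Pilot equal fractions against UV, uncrosslinked and no-RNase controls, because purity is supported by only a few HEK293T markers. Require RNase-dependent hnRNP C recovery without actin or histone H3.
6. Validate leading candidates with UV, since formaldehyde capture alone does not prove direct binding.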